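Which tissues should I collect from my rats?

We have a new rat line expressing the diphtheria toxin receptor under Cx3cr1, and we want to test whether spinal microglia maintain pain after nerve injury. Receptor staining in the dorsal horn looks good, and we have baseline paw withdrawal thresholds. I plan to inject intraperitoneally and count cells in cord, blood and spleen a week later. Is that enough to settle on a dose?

Most people escalate until microglia vanish and then check routine organs, which misses sensitive cells elsewhere that die and recover first. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, lung interstitial macrophages express both genes and disappear at roughly a tenth of the dose that reduces microglia. That ratio may not transfer to rats, so titrate yours. Pick organs from body-wide Cx3cr1 expression, including lung. Run vehicle and doses extending at least tenfold below your expected working dose. Count cord and peripheral populations on days 1, 3 and 7, keeping interstitial and alveolar macrophages separate.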